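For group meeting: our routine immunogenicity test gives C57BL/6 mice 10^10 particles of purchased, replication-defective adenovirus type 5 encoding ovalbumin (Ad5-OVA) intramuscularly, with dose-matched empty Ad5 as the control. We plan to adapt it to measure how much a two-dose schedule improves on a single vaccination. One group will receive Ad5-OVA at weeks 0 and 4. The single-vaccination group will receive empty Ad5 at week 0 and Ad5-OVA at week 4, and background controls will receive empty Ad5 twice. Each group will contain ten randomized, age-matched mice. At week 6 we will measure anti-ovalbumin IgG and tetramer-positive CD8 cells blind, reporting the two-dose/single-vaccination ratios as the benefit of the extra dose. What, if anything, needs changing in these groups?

The ratio is meant to compare two vaccinations with one, so its denominator must represent an ordinary single vaccination. Randomization, age matching and blinding protect the comparison, but do not establish that.

In the routine test, empty Ad5 is a suitable control because it reproduces vector exposure without ovalbumin, and no vaccine follows it. In the new schedule, it precedes Ad5-OVA by four weeks. A dose of 10^10 particles is expected to induce neutralizing antibodies and vector-specific T cells within that interval, even without replication. These would reduce ovalbumin expression from the week 4 injection.

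The two-dose group also develops anti-vector immunity, but the effects do not cancel. Those mice receive their first Ad5-OVA unhindered, and any blunting of the boost is a real property of the schedule. The single-vaccination mice receive their only Ad5-OVA against immunity that a true single-dose recipient would lack. The denominator would probably be depressed, inflating both ratios, so even a useless booster could appear beneficial. Reported effects of prior Ad5 do vary, with antibody responses occasionally enhanced rather than suppressed. The background group cannot correct this because it never receives ovalbumin. Giving buffer at week 0 removes the problem.

Timing remains to be considered. A single dose at week 4 matches the time since the last vaccination, which is useful because CD8 responses peak and then contract. However, IgG can keep rising beyond two weeks, so the two-dose group could lead simply because its response began earlier. Attributing the gain to the extra dose requires knowing what the week 0 dose alone yields at week 6.

The single-vaccination group should therefore receive formulation buffer instead of empty Ad5 at week 0, and one added group should receive Ad5-OVA at week 0 and buffer at week 4. With the other groups unchanged, the added group supplies the denominator for the extra dose's benefit, while the corrected group compares schedules two weeks after completion.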